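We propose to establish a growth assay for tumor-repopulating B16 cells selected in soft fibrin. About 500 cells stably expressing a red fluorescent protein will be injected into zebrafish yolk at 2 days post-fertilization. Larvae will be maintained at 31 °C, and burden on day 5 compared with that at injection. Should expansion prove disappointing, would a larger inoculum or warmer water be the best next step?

Many reviewers would worry about label dilution, but these cells continually make their own reporter.

My concern is that success is scored only after a long wait, during which losses can cancel an early gain. Pooled screens for stem cell differentiation factors suffer from this: potent factors act within a day, but their cells then divide less and die more, so late harvests lose strong hits.

Day 5 may be your late harvest. These melanoma cells can reach around 250% of initial burden on day 3 and drop steeply by day 4. You might therefore set about repairing an assay that already supports growth.

Before changing dose or temperature, image daily in a pilot comparing yolk with perivitelline injections. Experience is mixed across laboratories, and yolk burden can also stay flat or fall throughout, even for cells that expand elsewhere. Move the main analysis to a peak only if you find one. If burden drops, compare a tolerated dexamethasone dose with vehicle. Rescue would suggest host immunity, though it would not identify the cells responsible.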